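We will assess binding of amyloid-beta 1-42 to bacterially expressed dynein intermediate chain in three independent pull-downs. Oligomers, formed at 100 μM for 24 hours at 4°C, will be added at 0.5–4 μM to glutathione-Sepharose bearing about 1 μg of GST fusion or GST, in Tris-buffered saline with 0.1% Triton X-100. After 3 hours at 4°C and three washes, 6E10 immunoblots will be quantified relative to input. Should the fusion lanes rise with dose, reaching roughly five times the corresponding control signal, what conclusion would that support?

The 6E10 signal reports amyloid-beta left with the washed beads, however it got there. The obvious alternative to binding is that it sticks to GST or Sepharose, or sediments as aggregates. That background could rise with dose, but it would do so in both sets of lanes. With no affinity for the intermediate chain, you would expect similar signals, whereas your result would need five times more nonspecific carryover in the fusion tubes across three experiments. That is unlikely with matched bead volumes, detergent and washes, particularly as cold-formed oligomers are largely soluble. Equal protein masses also put more GST molecules on the control beads, making the tag control conservative.

I would also consider whether something in the fusion preparation supplies the signal. Antibody cross-reactivity would give a constant band, so it cannot explain the dose response. A copurifying bacterial chaperone could bind peptide, but it would need to be reasonably abundant to account for most of the retention. A stained gel showing predominantly the fusion would make that a minor concern.

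The result would support dose-dependent binding of amyloid-beta 1-42 to recombinant dynein intermediate chain in vitro, beyond tag and bead background, and most likely direct because no other mammalian proteins are present. It would not give an affinity, establish binding to assembled dynein in cells or identify the bound species, since oligomer preparations also contain monomer.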